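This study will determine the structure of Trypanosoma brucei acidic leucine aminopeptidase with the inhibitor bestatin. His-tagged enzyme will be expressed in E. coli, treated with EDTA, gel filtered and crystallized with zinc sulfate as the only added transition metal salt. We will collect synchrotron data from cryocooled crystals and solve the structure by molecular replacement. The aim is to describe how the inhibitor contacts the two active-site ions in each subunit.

Both ions will be identified before they are named in the model. This enzyme can hold what is most likely manganese at both sites despite EDTA treatment and added zinc. An anomalous peak near 1 Å cannot distinguish the two.

1. We will first record X-ray fluorescence from the crystal and from a blank loop of surrounding solution. Excitation will be at 0.98 Å so that zinc can emit. We will inspect the zinc line at 8.64 keV, the manganese line at 5.90 keV and any other transition metal lines.

2. If zinc exceeds the blank and no other transition metal appears, we will model it at sites with a strong anomalous peak and suitable geometry.

3. Otherwise, since a spectrum does not locate elements, we will collect datasets from the same crystal at 0.98 and 1.305 Å, bracketing the zinc edge at 1.283 Å. Friedel mates will stay separate. Both anomalous difference maps will use refined model phases and the same resolution cutoff.

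4. For each site, we will divide the peak height at 1.305 Å by that at 0.98 Å. With similar data quality, we expect about 0.2 for zinc and about 1.5 for manganese. Intermediate values may indicate a mixture.

5. If quality differs, we will express the peaks relative to visible sulfur peaks. On that scale manganese stays level and zinc collapses.

6. A rising peak will exclude zinc as the main occupant. Iron, cobalt, nickel and copper also rise, so fluorescence will name the element. If several candidates remain, we will collect across their edges, including 1.896 Å for manganese.

7. Sites without metal density, which can occur in citrate conditions, will be left empty.

We will draw no conclusion about the metal's source or the physiological cofactor. We will deposit the element supported by the spectra and maps, and mark any assignment lacking those data as provisional.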